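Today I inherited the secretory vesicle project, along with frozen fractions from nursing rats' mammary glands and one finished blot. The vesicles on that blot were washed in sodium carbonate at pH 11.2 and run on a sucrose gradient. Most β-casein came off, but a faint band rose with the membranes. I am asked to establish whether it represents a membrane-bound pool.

Luminal casein can survive carbonate extraction and float with membranes, so my band settles nothing. Adding saponin, DTT and 1 M KCl would still leave residue. I should dissociate the micelles while opening the vesicles.

I'll give another aliquot 30 cold minutes with protease inhibitors in 0.1% saponin, 0.3% Tween 20, 20 mM EDTA, 5 mM DTT, 150 mM NaCl and 25 mM HEPES-KOH pH 7.4, then pellet, wash and float it. If β-casein leaves with soluble protein disulfide isomerase while some αs1-casein stays, I cannot claim a bound β-casein pool.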